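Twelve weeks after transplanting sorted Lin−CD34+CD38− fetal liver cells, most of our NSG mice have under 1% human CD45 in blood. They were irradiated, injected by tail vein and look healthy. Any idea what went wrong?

My best bet is that too few viable stem cells reached the circulation. Sorter counts overestimate recovery, long sorts stress cells, and tail vein injections can miss. Next time, count live cells after sorting, aim for 20,000 to 50,000 per mouse, and inject promptly into warmed tails. A few well-engrafted mice among blanks suggests variable injections or a borderline dose.

Next I'd check conditioning. Adult NSG mice usually get about 2 to 2.5 Gy, with cells given within 24 hours, so confirm the delivered dose. Use females aged six to eight weeks if possible, since they engraft better at limiting doses.

The sort itself could also be responsible. Check the CD38 gate against an FMO and see whether your lineage cocktail included CD33 or CD66c. Both are broadly expressed on second-trimester liver CD34+ cells, so excluding them may discard stem cells. If either was included, stain spare cells with it in its own channel, and drop it unless it labels almost none of the CD34+CD38−CD45RA−CD90+ cells. If failures track with one donor, suspect tissue quality or processing delays.

First, though, stain marrow from two or three low mice for human and mouse CD45, CD19, CD33 and CD34, with human blood as a staining control. Good marrow engraftment means blood is underreporting, so rebleed the rest at 16 weeks. If human cells are scarce there too, waiting is unlikely to help.

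For the repeat, include a group given 100,000 to 200,000 bead-enriched CD34+ cells from the same donor. If only those engraft, the sort or sorted dose is responsible, and bulk CD34+ cells are your fallback.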